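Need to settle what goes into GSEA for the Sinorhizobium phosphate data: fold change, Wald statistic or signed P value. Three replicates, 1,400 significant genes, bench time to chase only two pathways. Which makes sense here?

Use the Wald statistic. It carries direction and scales each change by its uncertainty, which matters with three replicates. Raw fold change lets noisy, low-count genes reach the extremes. Signed log P gives essentially the same order as Wald, but its huge values let a few genes dominate the weighted score, and P values of zero become infinite.

Rank all adequately expressed genes, not just the 1,400, using the DESeq2 stat column. Run fgsea with set sizes of about 10 to 300 and an FDR of 0.05. Use KEGG pathways plus a published PhoB regulon, since standard annotation captures the phosphate response poorly, and check that your locus tags match.

Then rerun once with shrunken log2 fold changes, the better ranking when effect size matters most. Choose pathways that hold up both ways, have largely different leading-edge genes and change enough to measure at the bench. Check whether each rests on a single operon, because cotranscribed genes inflate significance. Both rankings can favour genes that swing widely under many conditions, so don't dismiss a modest, coordinated shift in normally steady metabolic genes. Correcting for this is only worth trying if your species already has a compendium of several hundred diverse samples.

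If this is phosphate limitation, expect phosphate transport, phosphonate use and membrane lipid replacement near the top, and treat them as positive controls. Falling ribosomal expression probably reflects slower growth, so I wouldn't spend either bench slot on it.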